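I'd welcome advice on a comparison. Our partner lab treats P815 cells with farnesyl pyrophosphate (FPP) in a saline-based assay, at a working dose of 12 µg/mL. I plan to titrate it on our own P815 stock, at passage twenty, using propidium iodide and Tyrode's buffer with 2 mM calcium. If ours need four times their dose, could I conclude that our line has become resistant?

You would be comparing amounts added in two different liquids. Where one liquid can precipitate the active substance, equal additions need not give equal exposure, and a difference in chemistry gets credited to the cells.

The calcium in your Tyrode's is required for killing, but FPP can also precipitate in it, which probably cuts the available dose. Ordinary P815 cells need about 30–60 µg/mL in that buffer, so a threshold of 48 would be unremarkable. The same cells respond at 9–12 µg/mL in saline when calcium comes late. Those formats also differ in magnesium, potassium, glucose and pH buffering, so I can't assign the whole gap to precipitation, but it is large enough to account for your supposed resistance.

Get a vial of their cells and test both stocks on one plate, giving FPP ahead of calcium. Wash twice in calcium-free PBS, resuspend in 0.9% NaCl with 2.5 µg/mL dye, and record baselines. Add FPP at 6, 9, 12, 18 and 30 µg/mL, keeping the steps small because the response is steep. Ten minutes later, add CaCl₂ to 2 mM and read for an hour. Pursue resistance only if your cells still need more when both stocks have had that identical delay.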